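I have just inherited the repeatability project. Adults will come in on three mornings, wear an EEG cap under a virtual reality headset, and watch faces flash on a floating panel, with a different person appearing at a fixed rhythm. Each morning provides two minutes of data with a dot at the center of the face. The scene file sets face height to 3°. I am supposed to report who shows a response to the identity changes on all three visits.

What worries me most is the 3°. A headset doesn't restore detail to a small face. At that size on a monitor, two-minute recordings would get only about one adult in seven through all five positions of a fixation test. I can't assume smallness makes gaze unimportant, either, and a centered dot won't rescue the signal.

For three visits, I can estimate conservatively with p³. Central fixation at 3° gives p near 0.5, so as few as an eighth might pass every morning. I would be calling people inconsistent because of my own display. At 6.7°, p is around 0.85 and p³ is about 0.6. Going much larger buys little.

So I'll rescale to 7° and move the dot to just under the nasion, remembering that this placement is only a best guess. Anyone who misses gets retested on the eyes, nose and mouth. A clear peak at the flash rate won't reassure me, since tiny faces produce one too.

These rates may shift with headset optics, so I'll run repeated pilot sessions before fixing the duration.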